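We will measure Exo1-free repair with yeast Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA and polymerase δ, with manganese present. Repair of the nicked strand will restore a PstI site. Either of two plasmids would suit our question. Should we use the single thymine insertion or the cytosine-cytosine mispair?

Either way, size is your sole evidence of identity, and an abundant relative can supply much of a scarce product's apparent signal. In young wheat, mass maps of ferulate-bearing sugars can mostly show acetylated sugars of nearly equal mass.

Your abundant relative is unrepaired plasmid. PstI nicks the strand opposite the extra thymine, so a nearby Mlh1-Pms1 nick in the other strand creates fragments without synthesis and inflates repair.

Choose cytosine-cytosine, which is much less affected. Since it isn't immune, subtract a control lacking only polymerase, with Msh2-Msh6 and all nicking factors present. Don't subtract a tube lacking Msh2-Msh6, because extra strand displacement can exaggerate background. Test mispair dependence with Msh2-Msh6(F337A), which binds mispairs poorly but still restrains displacement.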